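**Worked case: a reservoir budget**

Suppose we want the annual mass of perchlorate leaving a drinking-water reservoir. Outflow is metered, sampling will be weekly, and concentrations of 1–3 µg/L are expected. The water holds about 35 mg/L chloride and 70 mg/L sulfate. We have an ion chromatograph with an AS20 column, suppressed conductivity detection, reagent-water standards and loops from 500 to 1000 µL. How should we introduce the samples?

Taking more sample to see a trace also means taking more of everything else. When those other constituents hinder detection, the extra material can be self-defeating. PCR on sheep nasal swabs shows this: extracts can be so inhibitory that tenfold dilution reveals bacterial carriers missed at full strength.

Our unwanted cargo is chloride and sulfate, whose large peak can distort the perchlorate peak on its tail. The biggest loop would look best with standards but could understate the annual export, and averaging over weeks would not remove the error.

At ordinary drinking-water salt levels, perchlorate near 1 µg/L can read 30–50% low. The shortfall increases as injection volume rises and concentration falls. Not every laboratory sees this, so measure it. Spike similar perchlorate-free water at 1 and 3 µg/L, try each loop, and divide the responses by those of equal clean standards. Choose a volume that gives both adequate sensitivity and 85–115% recovery. Dilution would leave too little perchlorate here, so if no loop passes, use barium/silver/hydrogen cartridges and validate them down to 1 µg/L with treated blanks and spikes.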